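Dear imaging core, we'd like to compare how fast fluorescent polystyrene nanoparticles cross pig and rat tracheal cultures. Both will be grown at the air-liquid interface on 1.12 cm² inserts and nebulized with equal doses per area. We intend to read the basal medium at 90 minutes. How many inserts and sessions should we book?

Before you book, notice that a low reading could arise by two routes. Pooling such routes credits everything to the one you had in mind. In memory tests, calling a lookalike picture "new" is scored as spotting a change, although forgetting the original produces the same answer.

Your missing particles may have crossed slowly, or may never have reached the cells. Alveolar lines can differ severalfold in surface liquid depth, and I suspect your cultures could too. The wetter one might then look falsely slow, however many replicates you ran.

Add about ten inserts per species for measuring depth at exposure time, with a confocal session for layers under 10 µm. Add a 24-hour set as well. At both times, give us apical rinses, cells and basal medium separately, so we can see where the particles are waiting.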